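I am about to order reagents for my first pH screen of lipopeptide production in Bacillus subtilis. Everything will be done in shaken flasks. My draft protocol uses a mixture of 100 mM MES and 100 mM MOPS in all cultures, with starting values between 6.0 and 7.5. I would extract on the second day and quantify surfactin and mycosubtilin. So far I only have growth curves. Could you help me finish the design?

Leave out the MES. A common mixture looks fair, but that much MES can reduce lipopeptide production severalfold, so you risk handicapping the entire screen. Slightly greater drift with MOPS is the better bargain.

Dissolve MOPS free acid at 20.9 g/L in the complete medium, set each pH at your incubation temperature and sterilize by filtration. Run triplicates, make sure 6.5 is among the starting values, and add an unbuffered control. MOPS is weak at 6.0, so expect those flasks to acidify more. Use a titrated reactor if that value must stay fixed.

Replace the single extraction with samples about every 12 hours for three days or more. Surfactin may barely appear until after day two, whereas mycosubtilin can be lost during stationary phase. Read both titers alongside biomass and measured pH to select the condition and its harvest time.

The case against MES rests on sparse evidence, and the risk from mixtures is an inference. If you still want yours, first test it against MOPS alone at an identical starting pH.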